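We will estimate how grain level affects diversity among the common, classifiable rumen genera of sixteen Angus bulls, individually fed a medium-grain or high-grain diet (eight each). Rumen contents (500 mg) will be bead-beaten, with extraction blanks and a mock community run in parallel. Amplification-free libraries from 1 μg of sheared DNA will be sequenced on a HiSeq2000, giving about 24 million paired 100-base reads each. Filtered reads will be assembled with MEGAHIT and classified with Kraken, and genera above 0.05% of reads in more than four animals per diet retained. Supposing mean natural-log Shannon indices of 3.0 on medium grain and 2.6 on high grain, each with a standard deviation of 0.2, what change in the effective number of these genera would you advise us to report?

Let's first put the indices on a scale we can interpret. The exponential of a natural-log Shannon index is the number of equally abundant genera that would give the same diversity. So 3.0 becomes about 20.1 and 2.6 becomes about 13.5.

Could shallow sequencing have produced that gap? We would need retained genera to be sampled so sparsely that they dropped out by chance. At 24 million read pairs, our 0.05% threshold corresponds to about 12,000 pairs. Even if only a tenth of reads were classified and we applied the threshold to those, we would have about 1,200, with roughly 3% counting error. Shannon diversity is also driven mostly by the more abundant genera, so depth cannot plausibly account for 0.4 units.

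We might also worry that Kraken misses rumen organisms with no close reference. That could matter considerably for a claim about the whole community, but we have defined our target as the common, classifiable genera. Within that scope, the blanks and mock community give us sensible checks on contamination and recovery.

Now we can work out the uncertainty. With eight bulls per diet and a standard deviation of 0.2, the standard error of the difference is 0.2 times the square root of 2/8, or 0.10. With 14 degrees of freedom, the 95% interval for the decrease is about 0.19 to 0.61. Exponentiating gives us a high-grain to medium-grain ratio of 0.67, with an interval of 0.54 to 0.83.

We should report that the effective number of common, classifiable genera was about 20 on medium grain and 13.5 on high grain, a reduction of about 6.6 effective genera, or 33% (95% confidence interval about 17% to 46%). These are geometric means, and they reflect evenness as well as richness, so the drop need not mean that any genus disappeared.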